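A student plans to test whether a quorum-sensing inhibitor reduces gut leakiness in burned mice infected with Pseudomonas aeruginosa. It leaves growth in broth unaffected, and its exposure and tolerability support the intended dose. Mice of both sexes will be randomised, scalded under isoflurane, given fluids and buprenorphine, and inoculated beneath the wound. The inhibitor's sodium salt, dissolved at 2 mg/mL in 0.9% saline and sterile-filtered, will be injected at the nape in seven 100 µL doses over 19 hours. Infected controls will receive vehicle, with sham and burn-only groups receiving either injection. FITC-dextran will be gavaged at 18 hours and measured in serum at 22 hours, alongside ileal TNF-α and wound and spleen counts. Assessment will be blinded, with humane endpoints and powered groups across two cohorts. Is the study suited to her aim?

Two substances have to reach the right place for this experiment to work: the inhibitor and the dextran. The inhibitor is given as a dissolved sodium salt, at 0.2 mg per injection and 1.4 mg overall. Precipitation, filter binding or poor absorption after a burn could reduce delivery, but nothing stated suggests a solubility problem, and exposure and tolerability already support the dose. Saline also introduces no solvent or surfactant that might alter the gut barrier or bacterial behaviour.

The seven injections add 0.7 mL of fluid, which is appreciable for a burned mouse and could improve gut perfusion. However, controls receive the same vehicle, so this should not masquerade as a drug effect. The same reasoning covers handling, isoflurane and the slowing of gut transit by buprenorphine. Sham and burn-only animals given the inhibitor will help reveal any direct action on the host.

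The dextran must leave the stomach, cross the intestinal wall and remain in blood until sampling. Four hours is a reasonable interval, and dosing continues into that window. Some tracer will stay in the lumen and some will leave in urine, so severe sepsis could shift serum levels through slower transit or poorer kidney clearance. This is the most credible limitation, but resuscitation reduces it, the uninfected groups would expose a direct drug effect on tracer handling, and ileal TNF-α provides separate evidence about the gut. Bacterial pigments are unlikely to interfere much, since pyoverdine is excited mainly at shorter wavelengths than fluorescein.

Finally, unchanged growth in broth does not guarantee unchanged bacterial numbers in a mouse, because less virulent bacteria may be cleared more readily. Wound and spleen counts will show whether reduced leakiness accompanies reduced burden or spread. Either outcome would answer her question, which does not require a direct action on the epithelium.

I am reasonably confident that the study suits her aim, since none of these risks undermines the main comparison. She should go ahead as planned.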